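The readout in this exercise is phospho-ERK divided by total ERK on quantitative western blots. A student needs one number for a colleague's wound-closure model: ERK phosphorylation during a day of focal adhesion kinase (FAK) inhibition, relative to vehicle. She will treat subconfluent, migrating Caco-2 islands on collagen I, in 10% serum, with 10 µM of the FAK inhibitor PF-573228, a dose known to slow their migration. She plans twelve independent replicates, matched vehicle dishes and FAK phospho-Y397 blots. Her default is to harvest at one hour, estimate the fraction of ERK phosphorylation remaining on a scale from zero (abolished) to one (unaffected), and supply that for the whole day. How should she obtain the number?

The model needs a number representing a whole day, so I need to know whether one hour can stand in for it. Twelve replicates will give precision, matched vehicle will cover solvent and handling, and phospho-Y397 will show that FAK was inhibited. None of those tells me whether the ERK response stays constant.

FAK can feed ERK downstream of collagen-binding integrins, so an early drop is plausible. But in 10% serum, growth factor receptors also drive ERK, and any drop relaxes ERK's negative feedback on that route. Over hours, the signal could recover or overshoot. Changes in adhesion and island spreading could shift it further, and at 10 µM I can't exclude effects on other kinases.

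That makes me doubt the scale too. Does slower migration guarantee lower ERK phosphorylation? No, because FAK inhibition can slow cells through focal adhesion turnover while ERK is unchanged or elevated, though results differ between systems, and in some ERK phosphorylation does fall. Treated over vehicle has no ceiling at one, and imposing one would record stimulation as no effect.

Simply moving the harvest to 24 hours would swap one snapshot for another. The effort is better spread across time: four independent runs at 1, 6, 12 and 24 hours need sixteen treated and vehicle pairs, plus starting samples, against the twelve pairs already planned.

I'd have her run that time course, keeping the Y397 blots. Within each run, she should integrate phospho-ERK over total ERK from zero to 24 hours and divide the inhibitor area by the vehicle area. She should then supply the geometric mean of those ratios, with its confidence interval, as a daily average fold change that is allowed to exceed one.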